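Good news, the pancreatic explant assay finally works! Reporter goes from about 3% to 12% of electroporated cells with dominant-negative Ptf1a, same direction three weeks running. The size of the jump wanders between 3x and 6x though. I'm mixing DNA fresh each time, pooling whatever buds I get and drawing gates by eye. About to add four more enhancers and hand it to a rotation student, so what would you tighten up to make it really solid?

I'd fix the gating first, since with a 3% baseline, a shift of one percentage point could explain much of that spread. Three weeks in the same direction is already a convincing start.

Build one template that gates live singlets, electroporation marker and then reporter. Set the threshold so that about 0.1 to 0.5% of cells carrying the enhancerless reporter are positive, and apply it to the whole run. Reanalyze your existing files with a consistent gate to see how much variation disappears.

Next, make large endotoxin-free preps and freeze single-use DNA mixes, with total DNA balanced using empty vector. Use buds of one stage, keep dorsal and ventral separate or in fixed proportions, and split each litter across conditions. Fix the buds per pool, pulse settings and harvest time. Aim for three pools per condition and at least 2,000 electroporated cells each.

Every run should include your working enhancer with and without dominant-negative Ptf1a, plus the enhancerless reporter under both conditions. If yours is a repressor fusion, it may also lift unrelated enhancers, which a dark enhancerless reporter can miss. That may not happen in pancreas, so check with a detectable enhancer in the same backbone, from a cell type Ptf1a doesn't control. Run it under both conditions, and call a rise specific only if its fold change clearly exceeds that reference's. If tissue is limiting, test two new enhancers at a time. Treat independent days as your replicates, and report both percentages alongside fold change.

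Before handing over, write down the exclusion rules and have the student reproduce your result twice with coded tubes. That way, a negative with a new enhancer will mean something.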